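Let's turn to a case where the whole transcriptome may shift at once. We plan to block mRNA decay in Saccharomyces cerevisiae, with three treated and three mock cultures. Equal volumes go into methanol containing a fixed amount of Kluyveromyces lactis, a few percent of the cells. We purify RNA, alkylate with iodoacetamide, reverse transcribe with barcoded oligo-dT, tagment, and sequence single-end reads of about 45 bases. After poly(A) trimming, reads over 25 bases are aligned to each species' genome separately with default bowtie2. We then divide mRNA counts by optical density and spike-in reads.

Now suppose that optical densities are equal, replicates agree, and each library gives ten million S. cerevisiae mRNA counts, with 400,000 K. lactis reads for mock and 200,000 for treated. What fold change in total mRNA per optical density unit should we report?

We start with the arithmetic: mRNA per spike-in read rises from 25 to 50, suggesting twofold. That requires the reads counted as K. lactis to have come from K. lactis.

Both species travel together through extraction and library preparation, so consistent losses cancel. Oligo-dT leaves behind very short-tailed messages, which may accumulate depending on the decay step blocked, so strictly we measure polyadenylated RNA.

At alignment, however, every read gets offered to each genome separately. Default bowtie2 can accept roughly four mismatches in 45 bases, and these yeasts share very similar stretches in abundant transcripts for translation and glycolysis, as well as in residual rRNA. Divergent 3′ untranslated regions help, but tagmented fragments also reach coding sequence. An S. cerevisiae read can therefore count as spike-in without its better match ever being considered.

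How much would matter? Both libraries have ten million host counts, so each gains a similar number of false spike-in reads. If 0.5% cross over, we subtract 50,000 from each and get 350,000 over 150,000, or 2.3-fold. At 1% we get threefold, and at 1.5% fivefold. These rates are illustrative, but plausible for such short reads, and replicates would all share the bias.

We should not report twofold as the estimate, because the true increase is probably larger and these totals cannot tell us by how much. We should realign to a combined genome, retain only reads assigned confidently to one species, and recalculate, using an unspiked S. cerevisiae library to measure any remaining crossover.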